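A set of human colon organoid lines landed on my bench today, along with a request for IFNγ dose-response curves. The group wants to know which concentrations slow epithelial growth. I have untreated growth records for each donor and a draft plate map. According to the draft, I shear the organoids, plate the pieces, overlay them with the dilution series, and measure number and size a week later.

This schedule puts cytokine on wounded tissue. In mouse small-intestinal organoids, as little as 0.25 ng/mL IFNγ lowers establishment right after shearing, yet does not after 90 minutes of rest. If human fragments behave similarly, my curves would exaggerate growth inhibition. Normalizing to vehicle would leave that interaction in the data.

I cannot assume the mouse interval transfers, so I will pilot it. From one suspension per donor, I will start low-dose IFNγ immediately, after 90 minutes, or after 24 hours in cytokine-free medium, each with matched vehicle. Establishment is viable organoids divided by fragments seeded. I want a delay at which treated and vehicle values agree. If none works, I will wait longer or reduce the concentration.

For the curves, every well gets that same delay and a baseline count. I will treat for four days, refreshing halfway, then withdraw IFNγ and measure area and number. Five days can deplete mouse stem cells, so four is my provisional ceiling. Losses at the top doses may still be real, since 5 ng/mL is toxic to human colon organoids despite recovery.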